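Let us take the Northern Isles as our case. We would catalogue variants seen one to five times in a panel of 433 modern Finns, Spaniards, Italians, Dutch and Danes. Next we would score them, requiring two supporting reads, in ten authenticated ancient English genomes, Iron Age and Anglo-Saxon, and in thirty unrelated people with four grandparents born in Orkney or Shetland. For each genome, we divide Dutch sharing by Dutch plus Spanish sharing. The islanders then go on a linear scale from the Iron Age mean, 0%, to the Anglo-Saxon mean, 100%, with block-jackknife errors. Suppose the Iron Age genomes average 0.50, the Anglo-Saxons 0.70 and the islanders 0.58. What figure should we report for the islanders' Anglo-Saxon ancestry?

The interpolation gives (0.58 − 0.50)/(0.70 − 0.50), or 40%. This is an ancestry fraction only if the islanders descend from the two calibrating populations, or if any other ancestors score like the Iron Age group.

Using modern Dutch and Spanish references is not itself a serious problem. The same yardstick is applied to every genome, so for a true two-source mixture its peculiarities largely cancel.

A third source does not cancel, however, and Orkney and Shetland were heavily settled from Norway. Norse settlers were close relatives of the North Sea peoples from whom the Anglo-Saxons came, and would likewise share more rare variants with the Dutch than with Spaniards. If they scored roughly 0.70, then 25% Norse ancestry would supply 0.05 of the 0.08 excess, and 40% would supply all of it. Norse ancestry in the islands is roughly a fifth to a third, so it could explain most of the signal. Jackknife errors would not reveal this misattribution.

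No Anglo-Saxon ancestry figure should be reported from this design. The islanders lie 40% of the way along this sharing scale, probably largely through Norse descent. Separating the contributions requires a model with Viking Age Norwegian, Anglo-Saxon and local pre-Norse genomes, using references that distinguish Norway from the southern North Sea coast.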